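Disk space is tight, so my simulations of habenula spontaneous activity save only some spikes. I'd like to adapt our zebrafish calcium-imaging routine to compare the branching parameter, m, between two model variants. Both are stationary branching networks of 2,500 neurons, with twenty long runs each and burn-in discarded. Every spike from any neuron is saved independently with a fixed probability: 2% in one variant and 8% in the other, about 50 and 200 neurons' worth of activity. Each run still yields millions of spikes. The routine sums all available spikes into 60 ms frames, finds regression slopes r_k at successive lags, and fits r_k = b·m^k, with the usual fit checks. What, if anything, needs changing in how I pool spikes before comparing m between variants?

The comparison needs the saved fraction to leave the decay of r_k unchanged, and both variants to retain enough signal to fit it. Stationarity is given, and burn-in is gone.

The routine comes from imaging a fixed subset of cells, whereas I am sampling spikes from all of them, so I should check that the logic carries over. Let A be the true count in a frame and p the saving probability. The saved count has conditional mean pA, and its sampling errors are independent between frames. At every nonzero lag, its covariance is therefore p² times the true covariance. Its variance is p²Var(A) + p(1−p)E[A]. Dividing one by the other multiplies every r_k by the same constant for k ≥ 1. The difference between 2% and 8% goes into b, leaving m alone. A lag-one slope would be biased, but I am fitting across lags with b free.

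Could the frames spoil this? Summing an exponentially correlated process into non-overlapping bins preserves its decay across nonzero lags and changes only the amplitude. Both variants use 60 ms, so both estimates are per frame and directly comparable. These are spike counts, so there is no calcium indicator decay to add a second timescale.

Precision is the remaining concern, because the 2% variant will have a smaller b, other things being equal. But each long run contains millions of spikes, the fit checks should expose a decay lost in noise, and twenty runs per variant let me measure the scatter. Thinning the 8% data to 2% would only discard information, and grouping spikes into 50 or 200 neurons would correct no bias.

Nothing in the pooling needs changing. I will sum all saved spikes into 60 ms frames, fit b and m for each run, and compare m between the two sets of twenty.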